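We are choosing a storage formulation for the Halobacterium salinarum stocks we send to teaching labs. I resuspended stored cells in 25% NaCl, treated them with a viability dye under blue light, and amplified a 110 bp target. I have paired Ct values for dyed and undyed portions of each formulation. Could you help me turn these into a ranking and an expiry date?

Remeasure before ranking, because dead cells escape propidium monoazide under those conditions and inflate shelf life. Use 2 M NaCl, 25 mM KCl and 15% sucrose to keep survivors whole, then loosen their S-layer with 5 mM EDTA for 10 minutes before adding dye. Amplify roughly 580 bp.

You need both EDTA and length: together they suppress dead-cell signal beyond 10 cycles, versus around 6 lacking EDTA and 3 lacking length. Healthy cells amplify normally, but validation is limited to one strain, so check by live/dead microscopy that stored survivors tolerate the treatment.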